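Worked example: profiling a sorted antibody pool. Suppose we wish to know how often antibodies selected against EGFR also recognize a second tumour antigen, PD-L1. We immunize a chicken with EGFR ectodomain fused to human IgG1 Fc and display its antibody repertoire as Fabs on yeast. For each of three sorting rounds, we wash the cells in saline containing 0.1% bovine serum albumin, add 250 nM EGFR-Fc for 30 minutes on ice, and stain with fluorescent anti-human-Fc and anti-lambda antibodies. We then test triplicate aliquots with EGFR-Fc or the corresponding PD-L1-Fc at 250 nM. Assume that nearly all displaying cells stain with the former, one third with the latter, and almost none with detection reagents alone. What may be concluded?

Suppose that one third of the pool is reported as dual-specific, yet the recovered antibodies later fail to bind PD-L1 on cells. The fault would have to lie in something present in both antigen stains but absent from the detection-only control. Human IgG1 Fc fits exactly. A Fab that binds Fc captures either fusion protein, which the anti-human-Fc reagent then detects. Without a fusion protein there is no Fc to capture, so the control stays clean.

Working backwards, nothing in the procedure removes such clones. Human Fc is foreign and strongly immunogenic in a chicken, and it was part of the immunogen. All three sorts then rewarded Fc binding just as they rewarded EGFR binding. Albumin does not compete for these Fabs, and a dimeric antigen at 250 nM retains even modest binders. Fc binders would need to make up about a third of the pool to explain the whole result, which is entirely plausible. By contrast, EGFR and PD-L1 are unrelated, and the bird was never immunized with PD-L1, so true dual binders should be rare. Generally sticky Fabs could contribute, but were much less directly favoured by this selection.

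The likeliest reading is therefore that most of the PD-L1-Fc-positive cells recognize Fc. The one-third figure is not a frequency of dual recognition, and even the nearly complete EGFR-Fc staining does not show that all clones bind EGFR. The pool should be stained with an unrelated human IgG1 Fc fusion, which is expected to label about the same third, and retested with Fc-free EGFR and PD-L1. Further sorting should use Fc-free antigens, or directly labelled antigens with excess unlabelled human Fc and no anti-Fc detection. Only individual clones that bind both Fc-free targets, and not an irrelevant protein, should be counted.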